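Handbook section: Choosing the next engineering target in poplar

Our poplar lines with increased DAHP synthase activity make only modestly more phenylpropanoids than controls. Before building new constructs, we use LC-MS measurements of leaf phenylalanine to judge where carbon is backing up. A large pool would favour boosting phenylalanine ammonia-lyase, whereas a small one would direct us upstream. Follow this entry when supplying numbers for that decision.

Routine water partitioning can point to the wrong enzyme, because it turns accumulated arogenate into phenylalanine and makes an upstream backlog look like a downstream one.

1. Separate methanol:chloroform extracts using cold 1% 2-amino-2-methyl-1-propanol at pH 10, which cuts conversion from about half to 5% or less.
2. Redissolve the freeze-dried polar phase in 80% methanol plus 1 mM NaOH to preserve arogenate.
3. Resolve both compounds by zwitterionic HILIC, since each yields phenylalanine ions. A standard locates phenylalanine, and the later peak represents arogenate.
4. Choose the target from these values, because abundant arogenate with modest phenylalanine suggests looking upstream.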